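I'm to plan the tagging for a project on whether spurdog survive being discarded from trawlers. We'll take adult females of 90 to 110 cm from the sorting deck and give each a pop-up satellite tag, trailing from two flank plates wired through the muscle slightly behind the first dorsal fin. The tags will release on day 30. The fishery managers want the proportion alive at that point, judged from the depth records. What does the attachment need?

I'll start with how long it has to last. Wires that pass only through the muscle behind the fin can work their way out of a spurdog, taking plates, harness and tag with them. Most such tags can be expected to go at around six or seven months. If I wanted a full year from large females, I would move the plates forward and run the front wire through the cartilage where the first dorsal spine starts.

But these tags come off on day 30. The rear site generally serves for up to about six months, and I'll have everything the managers need long before then. The planned position suits the job.

For each shark I need two 45 × 10 × 2 mm plastic plates, 3 mm silicone pads to go under them, 0.8 mm stainless steel wire and a harness of 1 mm braided nylon. I'll keep the wires clear of the vertebral column and make the loop just long enough for the tag to trail clear of the fin. I'll order the parts and tag behind the fin as planned.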